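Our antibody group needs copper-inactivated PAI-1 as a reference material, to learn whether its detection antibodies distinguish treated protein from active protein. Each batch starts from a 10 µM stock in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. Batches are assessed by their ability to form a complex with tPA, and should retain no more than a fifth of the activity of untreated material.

1. Keep the stock cold and undiluted until use, because high salt slows latency.
2. **Bring ammonium sulfate down to 100 mM for treatment.** Mix two volumes of stock with three of 17 mM MOPS containing copper. Copper added straight to storage buffer leaves much of the protein active: the 30-minute midpoint exceeds 1000 µM there, compared with about 150 µM at the lower salt.
3. Pilot zero and 5–1000 µM CuSO₄ for 30 minutes at 37 °C. Correct the solutions to pH 7.4 first, because copper acidifies them. Include a high-salt series, since the midpoints are rough and recovery after dilution needs checking.
4. Add equimolar tPA to samples and quantify the complex by non-reducing SDS-PAGE. Divide background-subtracted intensities by the incubated copper-free value, which accounts for spontaneous loss.
5. Interpolate the dose leaving 0.2 on a log copper plot, expecting more than 150 µM. Confirm it on the batch, with identical timing, because loss accumulates with time.
6. If a batch stays active, check its final salt before adding copper, since slight dilution may be insufficient.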